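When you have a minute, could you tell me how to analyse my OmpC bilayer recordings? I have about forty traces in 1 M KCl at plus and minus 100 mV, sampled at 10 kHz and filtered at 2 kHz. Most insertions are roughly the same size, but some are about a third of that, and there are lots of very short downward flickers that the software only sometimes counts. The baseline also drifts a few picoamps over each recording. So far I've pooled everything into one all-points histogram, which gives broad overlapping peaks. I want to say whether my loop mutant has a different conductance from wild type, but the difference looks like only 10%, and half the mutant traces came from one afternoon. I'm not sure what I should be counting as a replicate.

Measure individual insertion steps, and treat each independent protein preparation as your replicate. Pooling all points mixes drift, flickers and channel number, and gives long traces too much weight.

1. Code the files so you are blind to genotype. For each insertion, subtract the mean current just before it from the mean just after, using perhaps 100 to 500 ms each side and excluding flickers. This local baseline removes the drift.

2. Divide by voltage, correcting for electrode offset, and keep the two polarities separate. At 100 mV, 100 pA corresponds to 1 nS.

3. Plot a histogram of step conductances. The common size is probably the trimer, and the one-third steps are probably single pores or partly closed trimers. Closure in three equal steps at 150 to 200 mV would support this. Compare the full-size steps, and report the fraction of small ones separately.

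4. Analyse flickers separately, if at all. A 2 kHz filter has a rise time of about 0.17 ms, so events shorter than roughly 0.3 ms are attenuated and inconsistently detected. Use a half-amplitude threshold and the same minimum duration throughout.

5. Take the median step for each bilayer, then average these for each preparation. Plot the bilayer values coloured by day, and report the difference with a 95% confidence interval based on preparations. With only one preparation of each protein, you can compare bilayers, but the conclusion applies only to those two batches.

6. Repeat the comparison without that afternoon, and check any wild type recorded the same day. KCl conductivity rises about 2% per degree, so a warm room plus some evaporation could explain 10%.

If the difference survives, confirm it with at least three preparations of each protein, aiming for three to five bilayers each. Alternate mutant and wild type on the same days with one buffer stock, and record the chamber temperature. A 10% difference should be resolvable that way.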